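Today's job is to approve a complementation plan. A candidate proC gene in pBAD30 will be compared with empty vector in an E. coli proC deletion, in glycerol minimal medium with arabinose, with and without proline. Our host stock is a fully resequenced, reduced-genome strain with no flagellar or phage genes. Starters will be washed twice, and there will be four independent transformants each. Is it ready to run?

Proline carried over from the starters is the obvious objection, and the washes deal with it.

I pause longer over treating a heavily engineered stock as a neutral backdrop, because forgotten machinery in a host can generate the very difference being sought. This same vector does that in GR536. Empty, it promotes lysis by that strain's ϕ80 prophage. With its cloning site disrupted it does less damage, so an irrelevant gene appears to complement.

For that to happen, though, there must be a prophage in the cell. The sequence is of our own stock, and it contains no phage genes, so there is nothing to induce and no reason to add plaque assays.

I'll approve the plan with empty vector as the negative control. If the gene complements, both cultures should grow with proline, and only the construct without it.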